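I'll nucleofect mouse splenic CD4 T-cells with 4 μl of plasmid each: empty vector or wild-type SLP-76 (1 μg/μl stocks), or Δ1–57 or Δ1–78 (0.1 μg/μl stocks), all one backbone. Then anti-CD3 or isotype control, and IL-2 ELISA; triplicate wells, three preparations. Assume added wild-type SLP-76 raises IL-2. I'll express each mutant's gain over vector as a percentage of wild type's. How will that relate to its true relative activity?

If I picture a T-cell in the cuvette, what it meets during the pulse is a concentration of DNA. Four microlitres supplies 4 μg of wild-type plasmid or vector, but only 0.4 μg of either mutant. The deletions barely change plasmid size, so that is about tenfold fewer copies. Its pores close shortly afterwards, and it has no later chance to catch up.

Over the next hours, fewer cells in the mutant samples will express the construct, and those that do will generally make less. When anti-CD3 arrives, many will be signalling almost entirely through endogenous SLP-76, just like vector cells. Could saturation rescue the comparison? Only if 0.4 μg already gave the full gain, which I think unlikely in primary mouse T-cells, where delivery is limiting. The truncations might also alter protein stability, but they would need to raise abundance enormously to offset this, and could not rescue cells that received nothing.

The cell also has to survive the transfer. Plasmid DNA adds to the stress of nucleofection, so cells given 0.4 μg may recover better than the 4 μg vector controls. That could add IL-2 unrelated to mutant activity. It probably won't cancel the dose deficit, but it means the subtracted baseline is mismatched too, and I cannot simply multiply by ten.

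I therefore expect the percentages to substantially understate true relative activity. A fully active mutant might score roughly 10–30%, depending on the dose response and survival, and falsely suggest that the deleted region is essential. All three preparations would repeat that bias. I would concentrate the mutant stocks to 1 μg/μl and deliver 4 μg of everything in the same volume, then stimulate equal numbers of viable cells and confirm comparable expression with an antibody recognising a region outside the deletions.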